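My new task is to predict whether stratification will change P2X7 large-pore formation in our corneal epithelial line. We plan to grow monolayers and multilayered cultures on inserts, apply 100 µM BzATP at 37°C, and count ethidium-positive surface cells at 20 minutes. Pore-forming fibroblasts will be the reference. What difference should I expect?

I notice that we'd measure a prerequisite and draw conclusions about the whole function. Prerequisites can be met while something further fails, which makes deficient cells look competent. I remember that Pseudomonas partition mutants given an extra, working gene can have normal-looking protein levels and still missegregate chromosomes, though no one knows why.

Here the prerequisite is letting in a small dye. Corneal monolayers can already match fibroblasts on ethidium while excluding the larger TO-PRO-3, whereas some apical cells admit TO-PRO-3 after stratification. That pattern is known from just one line, and I couldn't have deduced it. If ours follows it, ethidium will overrate the monolayers, and I might wrongly decide that the pore was there all along.

Ethidium alone can't establish the pore in either culture. I'll run both dyes in parallel on all three preparations, with vehicle and selective antagonist controls, imaging every few seconds for at least 20 minutes. I'll omit shedding cells, which can stain anyway. Then I'll compare onset times as well as fractions, and assign the pore only where both dyes show antagonist-sensitive entry.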